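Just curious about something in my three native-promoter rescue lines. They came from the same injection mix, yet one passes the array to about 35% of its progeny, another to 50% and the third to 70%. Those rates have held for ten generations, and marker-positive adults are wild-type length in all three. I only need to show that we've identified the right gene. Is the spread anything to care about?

No, that spread is normal. Each line assembles its own array, with a different size and structure, so stable transmission rates of 35 to 70% from one mix are unremarkable. Full rescue in three independent lines is good evidence that you have the right gene.

To finish up:

- Compare about 30 marker-positive animals per line with their marker-negative siblings and wild type, all at the same age after L4. Short siblings show that rescue follows the array.
- Report the three lines separately.
- Freeze all three, and use the 70% line for routine work, maintaining it by picking marker-positive animals.

There's no need to integrate or reinject.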